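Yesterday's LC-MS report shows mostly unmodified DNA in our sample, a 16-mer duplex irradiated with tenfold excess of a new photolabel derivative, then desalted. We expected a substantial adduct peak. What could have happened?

My first suspicion is that the new derivative barely reacted, because changing substituents can weaken DNA binding or shift absorption away from your lamp. Check its spectrum and solubility in your buffer, then compare free label before and after irradiation by LC-MS. If it is unchanged, suspect the wavelength, dose or vessel. If it is consumed, it probably reacted with solvent or itself, so raise the duplex concentration, add label in portions, and omit thiols and Tris.

Next, the duplex may not offer a binding site. Confirm that it contains the parent compound's preferred sequence, and irradiate it annealed and cold, in phosphate with about 100 mM NaCl.

Alternatively, the adduct formed and was missed. Hydrophobic products can stay on a desalting cartridge, and labile ones can fall apart during workup or ionization. Try stronger elution and gentler source settings. Also search the existing data for late peaks, expected losses such as nitrogen, and the mass of both strands plus label.

The quickest way to separate these is an irradiation time course beside the parent label and a dark control, analyzed by denaturing gel or HPLC before and after desalting. If neither works, check the lamp and duplex. If only the parent works, I'd go back to the parent. If you need the derivative and it has lost a group that contacts DNA, first try a few matched duplexes with the site varied, since it might now prefer sequences the parent rejects.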